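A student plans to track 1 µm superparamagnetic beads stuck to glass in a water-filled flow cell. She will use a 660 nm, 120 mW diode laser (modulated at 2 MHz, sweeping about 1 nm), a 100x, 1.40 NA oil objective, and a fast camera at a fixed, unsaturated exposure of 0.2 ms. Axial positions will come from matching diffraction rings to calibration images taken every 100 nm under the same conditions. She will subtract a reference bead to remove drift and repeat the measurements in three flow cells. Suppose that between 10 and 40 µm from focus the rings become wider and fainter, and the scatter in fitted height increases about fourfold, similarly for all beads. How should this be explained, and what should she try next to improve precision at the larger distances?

I start from the bead's scattered light spreading out with defocus. Its amplitude falls roughly as one over distance, so going from 10 to 40 µm cuts ring contrast about fourfold against much the same background noise. Broader rings also change less with each height step.

If that explanation sent her the wrong way, what would the controls have missed? The wavelength sweep could wash out rings in calibration and measurement alike. But 1 nm at 660 nm gives a coherence length of roughly 400 µm, against path differences of a few tens of micrometres at most, so the loss is slight. Each exposure also averages 400 sweeps, making it stable between frames.

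I also wonder about stationary laser fringes, which reference subtraction would not remove. For stuck beads, though, these should mainly cause position-dependent offsets, whereas the scatter rises similarly for all beads.

I would explain this as ordinary loss of signal relative to noise with defocus. She should enlarge the fitting region to include the expanded rings and collect more photons, raising illumination or exposure short of saturation, then recalibrating. Four times the photons should roughly halve the scatter, and averaging about sixteen frames should recover the fourfold loss at the cost of time resolution. Narrowing the laser sweep is unlikely to help.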